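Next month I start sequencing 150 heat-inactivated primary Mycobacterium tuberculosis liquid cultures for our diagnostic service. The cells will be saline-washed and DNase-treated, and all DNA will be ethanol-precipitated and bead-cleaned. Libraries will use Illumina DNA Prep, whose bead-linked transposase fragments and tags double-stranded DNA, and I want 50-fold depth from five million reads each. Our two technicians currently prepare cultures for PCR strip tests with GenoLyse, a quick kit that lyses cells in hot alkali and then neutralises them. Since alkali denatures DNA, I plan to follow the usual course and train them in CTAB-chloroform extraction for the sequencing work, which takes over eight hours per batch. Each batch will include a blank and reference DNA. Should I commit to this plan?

Your reasoning is sound as far as the lysis tube, because hot alkali separates strands and the transposase needs duplex DNA. What matters, though, is the state of the DNA after neutralisation, ethanol precipitation and bead cleaning.

Simple reannealing of a dilute bacterial genome is slow, so I would not rely on that alone. However, precipitation concentrates DNA enormously in salt, and this genome is about 65% GC, which favours stable pairing within and between strands. Some DNA may also escape complete denaturation. The library kit accepts around a nanogram, so a modest duplex fraction could suffice. Whether you get that fraction is uncertain, but the chemistry does not rule it out.

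The other objections to the quick kit look weaker. Inhibitors should largely be removed by your cleanup, and washing and DNase should reduce human DNA with either method. Shorter fragments matter little for short reads. Assuming 150-base reads, five million give about 170-fold raw coverage of 4.4 megabases, so you need only about 30% to be usable. Uneven coverage remains a real risk, since selective recovery of duplex DNA could leave resistance genes thin despite a good average.

Your present plan would never tell you whether the long method was necessary. Successful CTAB libraries, clean blanks and good reference DNA would look exactly the same if GenoLyse worked equally well. Nor would a low double-stranded DNA reading settle it, because the libraries might still be adequate. Meanwhile you would be committing a routine service to eight-hour batches, chloroform handling and extra transfers that can lose scarce material.

I think GenoLyse has a good enough chance to deserve a direct trial, though I would not adopt it untested. So do not commit to CTAB yet. This month, split about a dozen cultures, including weakly grown ones, between the two extractions, with identical cleanup, and sequence both sets. Compare depth at five million reads, coverage across resistance genes and agreement of variant calls. If GenoLyse meets your targets, keep it for the 150 cultures, and train the technicians in CTAB only if it fails.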